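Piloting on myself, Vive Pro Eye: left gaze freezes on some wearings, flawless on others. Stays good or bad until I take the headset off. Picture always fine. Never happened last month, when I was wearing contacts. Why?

Assuming you've swapped the contacts for glasses, they're the likeliest cause. As the headset goes on, they can fold a rubber light-blocking flap at the bottom against the left headset lens, covering the tracker's infrared illuminators without blocking your view. They can also settle where their left lens reflects infrared light into the eye camera, or the rim blocks its view. The headset then holds everything there until you take it off. The picture stays fine because the camera sees your eye from a different angle, and the freeze is probably software holding the last valid value.

To check, log left-eye validity and pupil diameter. During a bad wearing, fold the left flap down without removing the headset, then try nudging your glasses. Whichever restores tracking points to the cause. You can confirm the glasses' role with ten wearings in glasses and ten in contacts.

With glasses, fold the flaps down at every fitting and check that they stay there. Let the headset warm up to reduce fog, clean your glasses, seat them firmly on your nose, and adjust the headset height and lens distance so the frames aren't pushed crooked. Then recalibrate. If that fails, go back to contacts, which usually track better anyway.

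If it also happens in contacts, check left-eye centring, the IPD setting, and hair or smudges around the lens rim. If repositioning does nothing, restart SRanipal with the headset still on. Recovery then points to software, so look for an update since last month.

Participants in glasses may hit this too, so check both eyes at the centre and four corners after every fitting. Should one eye stay bad after clearing the flaps and refitting, use the other's gaze alone.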